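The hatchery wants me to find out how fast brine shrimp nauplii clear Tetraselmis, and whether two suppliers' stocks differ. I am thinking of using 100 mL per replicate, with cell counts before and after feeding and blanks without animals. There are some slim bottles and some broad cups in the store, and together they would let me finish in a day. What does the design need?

A clearance rate can depend on the shape of the water as well as on the grazer. Young Daphnia magna and Moina micrura clear less in deep, narrow vessels than in shallow, wide ones of equal volume, despite matching oxygen and blanks. That is established with ample green algae and intermittent shaking, at depths of roughly 3–6 cm and widths of 7–10 cm. I do not know whether brine shrimp respond likewise, so 100 mL in each container does not assure me of comparable rates.

To use both, I would first name the smallest difference the hatchery cares about. I would then test one stock in bottles and cups at the same time, with six grazed containers and six blanks of each, holding nauplius size, stocking density, food, light and mixing equal. A confidence interval excluding that difference would let me use either. A meaningful gap would mean choosing one or including shape as a factor, and an ambiguous result would mean more replicates.

That costs more than a second day. I will use only the cups, filled and mixed alike, with both suppliers represented on each day.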